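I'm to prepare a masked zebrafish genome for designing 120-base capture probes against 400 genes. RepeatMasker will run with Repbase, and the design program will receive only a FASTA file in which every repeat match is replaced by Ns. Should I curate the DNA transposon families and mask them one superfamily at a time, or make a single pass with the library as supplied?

I'd be relying on a reference that others classified, and a wrong name there spreads to every match. That is how zebrafish can acquire thousands of supposed Mutator copies without a supporting transposase. If I were reporting abundance, I'd need to check each family's catalytic domain.

Those wrong names may well appear in this run. But to do harm they have to reach the result, and the design program sees only bases and Ns. A repeat gets the same Ns whether it is called Mutator, hAT or unknown, so reclassifying it wouldn't move any probe. I'll make the single pass with the supplied library and send on the masked file.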